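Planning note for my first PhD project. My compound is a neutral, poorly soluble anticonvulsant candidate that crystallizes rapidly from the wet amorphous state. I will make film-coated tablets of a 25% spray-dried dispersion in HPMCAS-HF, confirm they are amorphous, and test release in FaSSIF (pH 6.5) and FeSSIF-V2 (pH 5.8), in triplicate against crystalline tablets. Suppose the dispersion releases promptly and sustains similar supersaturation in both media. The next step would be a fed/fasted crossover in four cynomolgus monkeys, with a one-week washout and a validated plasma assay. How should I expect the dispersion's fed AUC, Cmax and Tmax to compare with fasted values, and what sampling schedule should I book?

Similar supersaturation in FaSSIF and FeSSIF-V2 suggests that a fresh tablet performs equally well in either intestinal environment. It also answers the concern that the HF grade might release poorly at pH 5.8. However, both tests begin with a dry, amorphous tablet, whereas the monkey's intestine receives material that has already been in the stomach.

An ordinary film coat dissolves there within minutes. HPMCAS-HF stays largely undissolved in acid but takes up water, which increases molecular mobility in the dispersion. Because the drug is neutral, acid provides no extra solubility. In a fasted animal this wet interval is often under an hour or so, while a meal can extend it to several hours, especially if the tablet remains intact. For a compound that crystallizes rapidly when wet and amorphous, that difference matters. The polymer may suppress crystallization at 25% loading, but prompt release into intestinal media does not test this. Any crystals formed would both reduce the amorphous dose and seed precipitation of the remainder.

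Food could partly compensate through bile and lipid solubilization, although the matched intestinal profiles give little reason to count on that. Carryover is unlikely after a week unless the half-life exceeds about a day, and the validated assay covers measurement error. Four animals should reveal a large food effect but cannot establish equivalence.

Tmax should therefore be later with food and Cmax probably lower, while AUC may fall as well. The extent depends on the unmeasured crystallization rate in the hydrated dispersion. A suitable schedule for both arms is predose, then 0.25, 0.5, 1, 2, 3, 4, 6, 8, 10, 12, 24 and 48 hours, which covers an early fasted peak and delayed fed absorption.

Before the animals are booked, tablets should be held in fasted gastric medium for about 30 minutes and in fed gastric medium for up to four hours, then examined for crystallinity and transferred to the corresponding intestinal medium. Gastric crystallization poses a real risk of reduced fed exposure, and a marked loss of supersaturation after the long hold would justify reformulating first.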